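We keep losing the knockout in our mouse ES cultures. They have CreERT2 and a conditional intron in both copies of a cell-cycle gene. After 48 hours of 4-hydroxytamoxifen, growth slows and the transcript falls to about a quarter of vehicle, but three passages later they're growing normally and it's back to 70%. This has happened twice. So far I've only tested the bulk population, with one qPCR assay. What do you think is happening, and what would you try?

Most likely, cells that escaped complete recombination are outgrowing the knockouts. With a cell-cycle gene, even a small fraction retaining one working allele can take over in three passages. Less likely, a subpopulation has silenced CreERT2, or fully recombined cells are adapting by splicing around the disrupted exon.

To distinguish these, run a genomic PCR that separates intact and recombined alleles, at 48 hours and at each passage. If the intact allele rebounds, you have escapers. Treat the recovered culture again: a second response suggests incomplete induction, while little further recombination suggests silencing. If the cells stay fully recombined while transcript returns, sequence RT-PCR products spanning the exon and check the protein. The cassette's donor can splice straight to the next exon, dropping the stop codons and the rest of the host exon, which could preserve function if in frame. This varies between alleles, so check yours with primers in the flanking exons.

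For incomplete induction, try fresh 4-hydroxytamoxifen at 0.5 to 1 µM for three to four days on sparsely plated cells, changing it daily. Include CreERT2 cells without the conditional allele, since Cre itself can slow growth. For silencing, subclone untreated cells and keep lines that delete efficiently, or transfect Cre with a fluorescent marker and sort.

I'd also plate at clonal density after treatment and genotype 24 to 48 colonies, including the small ones. If none is fully recombined, the gene is probably needed for sustained growth. In that case, induce afresh for each experiment and work around days two to five, once the protein has gone.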